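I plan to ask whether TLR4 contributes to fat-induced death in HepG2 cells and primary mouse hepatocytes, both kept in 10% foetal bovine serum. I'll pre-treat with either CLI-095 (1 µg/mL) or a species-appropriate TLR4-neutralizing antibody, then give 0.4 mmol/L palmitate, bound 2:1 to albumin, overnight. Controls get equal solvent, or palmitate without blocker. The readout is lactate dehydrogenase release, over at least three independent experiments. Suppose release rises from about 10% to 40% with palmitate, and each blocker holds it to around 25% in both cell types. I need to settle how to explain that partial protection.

CLI-095 binds TLR4's intracellular domain and blocks adaptor recruitment, whereas the antibody blocks the receptor from outside. Could either protect cells non-specifically? Either might alone, but a small molecule and an antibody would need unrelated side effects that happened to give the same protection in both human and mouse cells. That is unlikely, so their shared target is the sensible explanation.

Palmitate adds 30 percentage points of release and blockade removes 15. I would conclude that TLR4 contributes to the death, accounting for roughly half under these conditions, or somewhat more if blockade is incomplete. The remainder probably reflects TLR4-independent injury, such as endoplasmic reticulum stress and mitochondrial damage.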